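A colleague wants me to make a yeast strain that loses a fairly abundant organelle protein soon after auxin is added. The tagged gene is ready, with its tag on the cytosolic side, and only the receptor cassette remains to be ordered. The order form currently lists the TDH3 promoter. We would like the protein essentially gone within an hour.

I will order OsTIR1(F74G) under ADH1 instead. That moderate promoter already makes enough receptor, while TDH3 can increase degradation before treatment and leave more protein afterwards. With 0.5 µM adamantyl-auxin, a target near the 80th to 90th abundance percentile can drop by about 90% in 30 minutes and over 95% in 60. Only a few proteins support those figures, so I will run a time course, including a receptor-free control. If depletion stalls, I will compare ADH1 with the weaker RNR1 promoter before considering more receptor.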